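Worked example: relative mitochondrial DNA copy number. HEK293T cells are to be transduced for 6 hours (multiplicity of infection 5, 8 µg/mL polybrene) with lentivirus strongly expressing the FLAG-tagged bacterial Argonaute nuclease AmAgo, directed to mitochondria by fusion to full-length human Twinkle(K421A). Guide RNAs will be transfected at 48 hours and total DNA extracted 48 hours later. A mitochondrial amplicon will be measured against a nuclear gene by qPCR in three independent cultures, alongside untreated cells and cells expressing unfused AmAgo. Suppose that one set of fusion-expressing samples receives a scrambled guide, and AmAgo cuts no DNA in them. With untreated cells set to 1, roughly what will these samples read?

Could the imported protein lower copy number without cutting? General import stress might have a modest effect, but the fusion partner matters much more. Twinkle is the replicative mitochondrial helicase, and K421A disables its Walker A motif. Strongly expressed mutant subunits should join normal Twinkle in hexamers and stall replication, whichever guide is present. Unfused AmAgo does not control for this.

Nearly all cells will be transduced, and two or three divisions after expression begins would dilute unreplicated mitochondrial DNA four- to eightfold. Guide-dependent cutting must therefore be measured against these scrambled-guide samples, which should themselves read well below 1, roughly 0.1 to 0.4 depending on how completely replication stops.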